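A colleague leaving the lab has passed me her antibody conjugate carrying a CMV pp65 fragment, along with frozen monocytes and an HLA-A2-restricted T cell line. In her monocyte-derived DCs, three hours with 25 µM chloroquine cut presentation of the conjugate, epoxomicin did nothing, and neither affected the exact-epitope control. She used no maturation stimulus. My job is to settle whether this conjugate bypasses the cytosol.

Before anything else, I'll stain surface HLA-A2 on DCs treated exactly as hers were. For every donor and inhibitor, I want (drug − background)/(vehicle − background).

Chloroquine alone can pull that ratio down, and her control could have missed it, since a generous dose of epitope probably activates T cells fully even with fewer HLA molecules. I'll therefore add an epitope dose weak enough to mimic the conjugate. The basis for this worry is modest, and preserved staining and dilute-peptide responses would mostly dispel it. A reduced ratio would mean I can't tell how much of her inhibition reflects processing.

Her negative epoxomicin result speaks only for resting cells. With TLR4 engaged, the same conjugate might need the proteasome. I'll compare conjugate alone against conjugate plus simultaneous LPS at 100 ng/ml, testing 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor in each. Only treatments that leave HLA-A2 and survival intact will count. Should both proteasome inhibitors work with LPS, I'll confirm with a cytosolic export assay and answer separately for the two states.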